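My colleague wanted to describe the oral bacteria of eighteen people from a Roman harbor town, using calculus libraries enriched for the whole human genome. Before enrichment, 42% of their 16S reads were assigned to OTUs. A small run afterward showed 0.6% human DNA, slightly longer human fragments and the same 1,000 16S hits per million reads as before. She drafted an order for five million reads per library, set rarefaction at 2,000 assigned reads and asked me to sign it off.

I asked her to revise the order. Her forecast of 2,100 assigned reads carries the old assignment rate across capture, which can cut that rate roughly in half. None of her checks would reveal this. The loss can occur with steady 16S hits, human content below 1% and longer human fragments, and nobody has established why. Her rarefaction threshold could end up excluding most of the collection.

I recommended the following steps.

First, redo the forecast as N × p × r. Here N is the 16S count after capture, p is the shotgun assignment rate, and r is the captured rate divided by the shotgun rate, initially 0.5 for calculus. That makes 5,000 × 0.42 × 0.5, or 1,050 reads.

Second, budget about ten million reads per library to restore the intended yield.

Third, replace 0.5 with a measured value. Support for it is limited to one RNA-bait protocol with a single round, and hers could behave differently. She already has reads from both stages, so she can run several pairs through identical alignment and OTU picking, noting the 16S proportion and the assignment rate in separate columns. This is the most useful thing she can do before spending money.

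Fourth, examine duplication. It can climb by tens of times after capture, and a library with few distinct molecules will not repay deeper sequencing. If assignment has fallen, she should also search the rejected reads for human matches, low-complexity sequence and chimeras.

Fifth, set the rarefaction depth once the assigned counts are known, and compare each pair at that same depth.

Her project remains realistic, since the reads that do get assigned generally give much the same phylum proportions as shotgun data. Before merging the two kinds of data for genus-level, diversity or functional analyses, however, she must test each of those separately.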